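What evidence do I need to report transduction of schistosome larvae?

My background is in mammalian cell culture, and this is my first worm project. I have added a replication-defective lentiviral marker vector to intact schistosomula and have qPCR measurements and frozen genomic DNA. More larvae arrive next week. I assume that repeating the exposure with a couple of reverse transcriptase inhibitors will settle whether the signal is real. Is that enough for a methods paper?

Best answer: That experiment could tell you that transduction failed when it succeeded. Whole schistosomula can retain their full provirus signal under antiretroviral treatment while sequencing supports integration. At usual culture doses, plan on seeing similar values in treated and untreated groups. Failure to activate AZT cannot be the whole explanation, because nevirapine needs no activation and behaves the same way. An integrase inhibitor is no sure escape either.

Base the paper on evidence that does not require a drug to reach its target.

Start with a heat control. Treat your vector with DNase, hold half at 65°C for two hours, and give matched doses to separate larvae. Quantify early and late vector cDNA between 24 and 48 hours. Both should sit near background after heating.

Then estimate provirus. Run a preamplification between vector and abundant host retrotransposons with each of two independent anchor sets, followed by vector-specific qPCR. Divide the resulting copies by those in unamplified DNA diluted to the same extent. This ratio should be clearly greater for active vector.

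Next, read the junctions themselves, as DNA ferried by intact particles could also disappear with heating. A qualifying read has the vector end and 30 or more uniquely mapped host bases at mapping quality 30. Collapse duplicates and treat sites within 250 bases as one. Give a separate count for reads in which host DNA immediately follows the long terminal repeat's terminal CA. Only something like a tenth, possibly fewer, will carry this mark of integrase, and the rest could include recombination or library artifacts.

Claim transduction when the signal is heat-sensitive and authentic junctions exist. Otherwise, suspect leftover plasmid or unintegrated DNA. Expression needs its own assay.

The drug observations come from a single laboratory, so an exploratory inhibitor group is reasonable. Pair it with mammalian cells given the same stocks, remembering that success there only proves the reagents work.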